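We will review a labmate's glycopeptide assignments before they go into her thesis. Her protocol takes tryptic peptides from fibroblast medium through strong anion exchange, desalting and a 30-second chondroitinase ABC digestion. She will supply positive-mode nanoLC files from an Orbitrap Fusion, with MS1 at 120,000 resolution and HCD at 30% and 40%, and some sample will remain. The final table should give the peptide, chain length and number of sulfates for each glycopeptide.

A table read straight from the HCD spectra would show too few sulfates, because fragmentation strips them extensively. Dismissing the files on that basis would also be a mistake. On this setup, trimmed glycopeptides of 6 to 18 sugars lose only limited sulfate in the source, and their masses are recorded before HCD. We will take peptides from fragments and sulfate totals from precursors.

1. We will search serine modifications of 993.2809 + 379.1115k + 79.9568s Da, also as neutral losses, where k counts disaccharides beyond the hexasaccharide and s counts sulfates. We will allow up to two sulfates on hexasaccharides and k + 3 on longer chains. Tolerances will be 5 ppm for precursors and 20 ppm for fragments, and chains beyond 12 sugars will be assigned manually.

2. Each identification must show m/z 362.11 and 214.09, at least three b/y ions, and either linker fragments or the bare peptide.

3. We will read s from the composition that matches the precursor within 10 ppm, even if the fragments carry little sulfate.

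4. Phosphate fits that same tolerance, so we will look for it on short and extended chains alike. A fragment 212.0086 Da above the bare peptide indicates phosphorylated xylose, whereas sulfated xylose adds 211.9991 Da. Any phosphate will be subtracted from s.

5. Natural variation could conceal some source loss, so we will overlay chromatograms of precursors 79.9568 Da apart. Where the lighter form is minor or elutes separately, we will accept the counts.

6. Otherwise, we will rerun the remaining sample with softer source settings. If the lighter form's share falls, we will adopt those settings and treat the earlier counts as minimums. An unchanged share favors a real glycoform, and the counts will stand.

The thesis table will list each peptide with its chain length and precursor-derived sulfate total, marked as a minimum wherever the source check is still outstanding.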